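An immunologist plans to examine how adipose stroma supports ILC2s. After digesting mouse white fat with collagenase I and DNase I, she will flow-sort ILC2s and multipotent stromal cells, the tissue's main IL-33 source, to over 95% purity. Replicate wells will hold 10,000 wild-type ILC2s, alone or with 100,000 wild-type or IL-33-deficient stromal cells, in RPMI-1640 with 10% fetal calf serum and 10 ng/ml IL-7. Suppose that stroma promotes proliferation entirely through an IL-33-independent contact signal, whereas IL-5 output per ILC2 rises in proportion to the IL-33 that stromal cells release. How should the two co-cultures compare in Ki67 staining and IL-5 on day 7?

The comparison depends on whether the two co-cultures really differ in the IL-33 that ILC2s can sense. One concern is that wild-type stromal cells carried through the ILC2 sort could supply IL-33 to the deficient wells. At over 95% purity, however, there would be fewer than 500 contaminants per well, even if every one were stromal. That is at most 0.5% of the stromal input in the wild-type co-culture. Because IL-5 output rises in proportion to IL-33, such a small source would have a correspondingly small effect. The contaminants would need to expand enormously relative to 100,000 competing stromal cells to close the gap, which is unlikely in a crowded well.

Isolation could also affect the response. Proteases in crude collagenase can clip surface proteins, and some ST2 antibodies used for sorting can block the IL-33 receptor. Damaged cells also release nuclear IL-33 during digestion, which could briefly stimulate the ILC2s. However, washing and sorting remove soluble enzyme, antibody and cytokine, receptors are replaced over the following days, and both co-cultures receive the same ILC2 preparation. These effects would have to persist for most of the week to erase the difference. Any IL-33 released by sort-stressed stroma after plating would still come from the wild-type cells, preserving the direction of the comparison.

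On day 7, the fraction of Ki67-positive cells among gated ILC2s should therefore be similar in the two co-cultures, and higher than in ILC2s cultured alone with IL-7, because both stromal genotypes provide the contact signal. IL-5 should be clearly higher with wild-type stroma, both per ILC2 and in the supernatant, since ILC2 numbers should be comparable. With IL-33-deficient stroma, IL-5 per cell should remain near the low level of ILC2s alone, although any basal secretion could give a somewhat higher total because there are more cells.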